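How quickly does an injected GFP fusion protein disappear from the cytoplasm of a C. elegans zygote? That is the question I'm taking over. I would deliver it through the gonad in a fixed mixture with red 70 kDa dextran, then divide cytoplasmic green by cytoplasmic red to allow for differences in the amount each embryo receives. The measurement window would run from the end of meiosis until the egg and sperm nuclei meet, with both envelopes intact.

I'll divide green by red in the same cytoplasmic region at every time point, because uneven delivery is the main thing I need to remove. Both molecules come from one mixture, so the dextran gives me a measure of how much each embryo received.

The time to distrust such a ratio is after nuclear envelope breakdown at mitosis. In early C. elegans embryos, dextran then accumulates where the spindle forms, and using it as a divisor makes a protein's spindle enrichment come out low. My window closes while the two nuclei still have their envelopes, and I am measuring cytoplasm. That accumulation has not begun in any frame I will use, so it gives me no reason to change tracers or add a control.

The analysis can be routine. I'll subtract background, correct each channel for bleaching, and draw regions clear of the nuclei, which exclude large dextran. Then I'll plot the ratio against time for each embryo and take the rate of loss from those curves.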